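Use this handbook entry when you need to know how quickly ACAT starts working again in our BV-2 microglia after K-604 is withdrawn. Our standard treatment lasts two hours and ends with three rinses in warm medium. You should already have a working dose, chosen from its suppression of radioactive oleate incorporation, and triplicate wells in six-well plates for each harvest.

1. Plan to assay lysates. Cholesterol backs up around inhibited ACAT, so pulsing live cells after withdrawal gives inflated rates that protein normalization cannot repair.
2. Sample before rinsing and over the next two hours, always alongside vehicle wells, to control for handling. Recovery may take roughly an hour.
3. Add 75 µL lysis buffer per well (2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA, protease inhibitors) to free ACAT from its cholesterol-enriched surroundings.
4. Rest 10 µL lysate in 100 µL micelles (1.8 mM cholesterol, 9.3 mM taurocholate, 11.1 mM phosphatidylcholine) on ice for five minutes. This step matters most, because excess cholesterol swamps differences between samples.
5. React with 10 nmol radioactive oleoyl-CoA–albumin at 37°C for exactly ten minutes, having checked linearity so that counts reflect rates.
6. Extract, separate by TLC and count cholesteryl ester, which excludes unused label. Report net counts per milligram as a percentage of the corresponding vehicle.
7. Include several doses without withdrawal. K-604 inhibition withstands this preparation, and these wells verify that it did in your hands.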